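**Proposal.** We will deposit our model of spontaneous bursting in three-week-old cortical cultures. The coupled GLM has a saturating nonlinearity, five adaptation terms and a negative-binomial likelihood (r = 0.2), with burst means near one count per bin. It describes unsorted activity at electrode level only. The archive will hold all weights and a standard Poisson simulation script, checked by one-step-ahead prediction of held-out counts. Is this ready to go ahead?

**Review.** Unsorted spikes would usually draw an objection, but you make no claims about individual neurons.

I paused instead at a recurrent model being fitted with one kind of variability and run with another. Once self-reinforcing activity has saturated, variability can do little to raise it and much to interrupt it. Reducing the variability can thus make a brief state persistent.

The interruptions here are probably runs of zero counts, and your script roughly halves the share of empty bins during a burst. Users would take the resulting long bursts for a property of the cultures. Your check cannot reveal this, because it supplies the recorded history at every step, and never requires the model to end a burst for itself.

Please revise before depositing. Negative-binomial noise appears to be chiefly a brake on bursts, so expect the present script to produce them often and hold them too long. A Poisson refit tends to fail differently, by hardly bursting at all. Archive r with the weights, and have the script sample Poisson(gλ), where λ is the predicted mean and g comes from Gamma(shape 0.2, scale 5), independently for each electrode and bin. Then let it run on its own spikes, and compare burst durations, sizes, intervals and electrode activation order with the recordings.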